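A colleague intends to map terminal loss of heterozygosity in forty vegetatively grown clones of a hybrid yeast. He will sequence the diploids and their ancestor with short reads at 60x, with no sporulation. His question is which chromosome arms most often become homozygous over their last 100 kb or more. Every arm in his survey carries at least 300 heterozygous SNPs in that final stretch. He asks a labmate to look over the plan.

Accept these tracts directly from the diploid reads, since every one will rest on hundreds of SNPs. Diploid calls need more care when a tract has fewer than ten supporting markers, and most of all when it has two or three. In S288c/YJM789, such tracts sometimes include genotypes at odds with spores from the same line, even after deep sequencing and careful mapping, whereas tracts with ten or more are borne out. The exact boundary could shift with the hybrid or the caller, but the smallest event in this survey has about thirty times that support.

The ordinary procedure will do.

1. Align the ancestor and all clones to the same reference, and retain uniquely mapped reads.

2. Build the marker list from sites that are clearly heterozygous in the ancestor, and assign each allele to its parent.

3. Genotype every clone at those markers. Find runs that are homozygous for one parent's alleles, extend to the last informative marker on the arm and span at least the planned 100 kb.

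4. Compare read depth within each run with that across the rest of the genome. Unchanged depth indicates copy-neutral loss of heterozygosity, while a fall to about half indicates a deletion or chromosome loss. Record those classes, and any whole-chromosome events, separately.

5. Report each breakpoint as the interval between the last heterozygous marker and the start of the terminal homozygous run.

6. Tally independent events for each arm, counting an event only once if related clones inherited it. Give arm lengths beside the tallies, since a longer arm offers more room for an exchange.

An occasional wrong genotype cannot create a run of several hundred markers from one parent. A ten-SNP minimum would remove nothing from this event list, and dissecting tetrads would add considerable work to confirm what the reads already show. He should sequence the forty diploids as planned and rank the arms from those calls.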